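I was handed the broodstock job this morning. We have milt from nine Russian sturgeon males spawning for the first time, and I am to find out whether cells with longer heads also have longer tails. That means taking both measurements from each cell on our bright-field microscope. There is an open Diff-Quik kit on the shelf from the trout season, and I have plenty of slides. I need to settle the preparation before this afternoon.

If I rushed these through Diff-Quik, I would report oversized heads. It swells them despite fixation, and dips brief enough to spare them leave tails barely visible. Plain eosin swells them too. Since I need both parts of one cell, I need Spermac.

I will fix for 5 minutes, air-dry at 37 °C for 15 minutes, then give A, B and C 1 minute each, with a tap-water wash after each. Before staining everything, I will inspect a few dried slides at 1000× for rounded heads and missing tail tips.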